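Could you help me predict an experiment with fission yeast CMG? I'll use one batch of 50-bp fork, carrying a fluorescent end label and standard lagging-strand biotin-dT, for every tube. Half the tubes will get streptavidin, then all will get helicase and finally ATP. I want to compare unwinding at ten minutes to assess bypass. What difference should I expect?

Many would worry that the modified base itself slows the enzyme, but it is present in every tube. I'd look instead at what must happen before movement can register, since any added requirement lets real activity go unseen. In fly ovaries, for instance, a genetic driver depletes proteins in cells where its reporter is invisible, probably because fluorescence demands more of it.

Your product demands loading as well as bypass. Fly and budding yeast CMG lose about half their unwinding when the roadblock is on such a fork first, apparently through poorer loading. I suspect yours will lose some too, making bypass look worse than it is.

Add a set in which CMG meets bare fork with 0.1 mM ATPγS, then the roadblock, then 2.5 mM ATP with free biotin. If the deficit disappears, attribute it to loading and keep that order. Use traptavidin or a PEG4 linker throughout, as streptavidin lets go of standard biotin-dT in duplex DNA, and verify that your duplex stays bound in free biotin without helicase.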